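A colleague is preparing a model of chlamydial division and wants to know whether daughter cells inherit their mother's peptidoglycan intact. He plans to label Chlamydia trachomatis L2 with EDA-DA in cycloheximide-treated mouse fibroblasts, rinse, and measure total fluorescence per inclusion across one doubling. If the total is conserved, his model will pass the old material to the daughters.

Conserved fluorescence would not establish inheritance, since new rings can draw on leftover label. Inhibiting MreB clears ring signal within an hour, and removing the drug brings it back without fresh probe, even with excess unlabeled D-Ala-D-Ala present.

He should chase for an hour with and without 125 µM MP265, then look for recovery 30 and 60 minutes after washout to detect reuse. Because the inhibitor could be causing breakdown, the difference should be reported as loss under inhibition. His model should retain both inheritance and rebuilding as options.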